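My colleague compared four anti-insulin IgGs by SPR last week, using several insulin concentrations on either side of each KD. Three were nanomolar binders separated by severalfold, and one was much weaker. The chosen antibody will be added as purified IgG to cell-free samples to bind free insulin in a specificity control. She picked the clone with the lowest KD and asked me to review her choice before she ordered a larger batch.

Her approach is sound. SPR rankings can mislead when an antibody is going to serve as a B cell receptor, because the membrane form may capture and retain antigen differently from soluble IgG. That use calls for titration and dissociation measurements on B cells with matched receptor levels. Her reagent will work as purified IgG in cell-free samples, so she has already measured the form she will use. The ordinary review is enough.

1. Confirm that the SPR insulin came from the same species as the insulin in her samples. The temperature, pH and salt should also be reasonably close to the working conditions.

2. Inspect the curves after subtraction of the reference surface and buffer blanks. Replicate injections should agree, and a one-to-one fit should leave no large systematic residuals.

3. Check the concentration series and surface loading. Her series already brackets each KD. Low antibody density helps prevent transport to the surface from limiting the apparent rates.

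4. Compare the gap between the leading clones with the variation between runs. If the gap is larger, keep the lowest KD. If they are effectively tied, choose on yield and stability.

5. Calculate how much antibody to add. With binding sites in large excess over insulin, the fraction left free is approximately KD/(KD + site concentration). Sites at 100 times the KD therefore leave about 1% free. Count two sites per IgG, and raise the dose if insulin is abundant enough to consume much of it.

6. Try the existing stock in the actual sample buffer, allowing time for equilibration and running an irrelevant IgG alongside. This confirms that the antibody suppresses the insulin signal specifically in her assay.

Provided these routine checks pass, she should order the clone she selected. Expressing the panel on B cells would add nothing to this decision.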